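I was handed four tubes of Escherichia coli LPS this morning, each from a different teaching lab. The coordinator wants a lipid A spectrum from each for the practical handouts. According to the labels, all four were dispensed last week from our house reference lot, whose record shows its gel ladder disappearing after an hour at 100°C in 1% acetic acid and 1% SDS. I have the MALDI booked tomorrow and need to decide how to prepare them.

Do I need to work out conditions for each tube? I would if these were unfamiliar strains, since members of one species can differ greatly in how readily they give up lipid A. Then I would check each on a gel, strengthen the treatment for any that resisted, and confirm those by another hydrolysis. But these tubes all hold a single lot that is already known to cleave, so strain differences cannot arise. I will use the usual hour in 1% acid and 1% SDS, recover the lipid, and keep tomorrow's booking.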